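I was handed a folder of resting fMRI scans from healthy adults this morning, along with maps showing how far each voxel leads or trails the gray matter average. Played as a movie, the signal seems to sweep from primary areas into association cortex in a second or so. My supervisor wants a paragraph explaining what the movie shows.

A quick caption saying "blood sweeps across cortex" would overstate travel. Regions triggered together still peak apart if their vessels respond at different speeds, and that is the likelier explanation. Regressing out the global signal won't settle it, because networks carry those delays too. Published results disagree, so I need my own check. With enough data, I'll extract networks by spatial then temporal independent component analysis, time voxels against their own network's signal, and correlate those maps with the global one. If they match, I'll write "most likely regional differences in hemodynamic response timing."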